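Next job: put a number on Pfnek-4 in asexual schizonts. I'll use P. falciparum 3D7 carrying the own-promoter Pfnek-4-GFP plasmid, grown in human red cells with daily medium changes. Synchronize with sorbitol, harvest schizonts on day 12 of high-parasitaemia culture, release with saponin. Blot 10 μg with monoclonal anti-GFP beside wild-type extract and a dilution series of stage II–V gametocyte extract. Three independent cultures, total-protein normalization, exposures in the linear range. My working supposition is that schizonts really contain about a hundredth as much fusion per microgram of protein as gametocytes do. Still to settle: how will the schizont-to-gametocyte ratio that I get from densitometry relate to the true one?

A parasite kept at high parasitaemia for twelve days passes through about six cycles in medium that becomes depleted and acidic between changes. These conditions encourage sexual commitment, and 3D7 can respond by making gametocytes. Those formed early remain in the flask and mature, accumulating Pfnek-4-GFP while the asexual population keeps cycling.

Sorbitol does not reliably remove them. It lyses red cells made permeable by mature asexual parasites, whereas gametocytes are comparatively resistant. Saponin then releases both kinds into the same pellet, and density or magnetic enrichment would also collect both. Some true schizonts in this stressed culture will themselves be sexually committed and may express more fusion than ordinary asexual schizonts.

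Very little contamination is needed to matter. If gametocytes supply a fraction f of the protein, the measured ratio is approximately 0.01 + f. A contribution of 1% doubles the answer, 5% gives about 0.06, and 10% gives about 0.11. Several percent is a reasonable rough expectation for such a culture, so most of the band could come from gametocytes. Wild-type extract, linear exposures and total-protein normalization cannot expose this, because the extra signal is authentic fusion protein, and all three cultures would share the bias.

Densitometry will therefore probably overestimate the true ratio severalfold, perhaps reading a few hundredths to a tenth, and should be treated as an upper bound. Schizonts should instead come from freshly established, low-parasitaemia cultures, tightly synchronized and harvested before gametocytes accumulate. Gametocyte protein needs to be around 0.1% or less to keep the error near 10%, which can be checked by blotting Pfs16 or Pfg27 against the same dilution series. GFP imaging with nuclear staining would then show whether the remaining signal lies in all schizonts or in a small, possibly committed, subset.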